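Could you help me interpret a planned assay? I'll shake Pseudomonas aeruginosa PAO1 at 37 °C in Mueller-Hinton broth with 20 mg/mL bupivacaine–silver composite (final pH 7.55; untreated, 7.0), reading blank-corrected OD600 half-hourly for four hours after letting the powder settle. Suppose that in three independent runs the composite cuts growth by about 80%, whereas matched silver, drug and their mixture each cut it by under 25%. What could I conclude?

You could conclude that, at 20 mg/mL, the composite strongly inhibits early growth of PAO1 and is considerably more effective than matched amounts of silver, bupivacaine or the two simply mixed.

The composite does raise the pH from 7.0 to 7.55, which is worth a moment's thought because the untreated culture doesn't share that change. For it to explain your result, though, about half a pH unit near neutrality would have to remove most of the growth. P. aeruginosa grows well from roughly pH 6 to 8, and Mueller-Hinton broth is normally used at about 7.2 to 7.4. Both of your values are comfortably within its range, and any small difference in growth rate between them would fall far short of an 80% reduction over four hours. The pH shift doesn't change the interpretation.

The mixture is your most informative comparison. It contains the same ingredients but leaves more than 75% of control growth, whereas the composite leaves about 20%. Even two independent effects of 25% each would combine to give only about 44% inhibition. A gap that large, reproduced in three independent runs, indicates that preparing the components as a composite adds activity beyond having both present.

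Since OD600 follows the increase in biomass, describe the finding as growth inhibition: the composite reduced PAO1 growth by about 80% over four hours, compared with under 25% for either component or their mixture.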